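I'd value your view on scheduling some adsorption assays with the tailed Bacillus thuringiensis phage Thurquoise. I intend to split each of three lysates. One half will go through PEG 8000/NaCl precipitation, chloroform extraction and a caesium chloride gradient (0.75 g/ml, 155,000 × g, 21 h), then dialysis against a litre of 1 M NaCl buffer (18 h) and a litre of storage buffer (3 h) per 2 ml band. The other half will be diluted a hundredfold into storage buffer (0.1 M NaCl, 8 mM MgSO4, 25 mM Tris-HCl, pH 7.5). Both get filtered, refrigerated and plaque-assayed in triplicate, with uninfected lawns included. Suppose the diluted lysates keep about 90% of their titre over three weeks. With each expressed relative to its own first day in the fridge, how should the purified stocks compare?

Your final number is a ratio of infectious particles, so what matters is whether a loss happens before or after the first fridge titre. Some phage will stay in the PEG supernatant, some at the chloroform interface and some outside the collected band, while more will stick to the dialysis membrane and filter. Others may eject their DNA and become ghosts. These losses could cut your yield considerably, but they precede the baseline and cancel out.

What travels with the survivors could matter more, particularly salt. The band holds roughly 4 M caesium chloride, which the first 500-fold dialysis reduces to about 8 mM at equilibrium, and the second lowers further. Three hours may leave sodium chloride somewhat above 0.1 M, but tailed phages generally tolerate that well. The 1 M step softens the osmotic drop, and the storage buffer supplies stabilising magnesium. Delayed damage would need a large share of particles to survive all this handling, form plaques on day one and only then fail, whereas osmotic rupture is mostly immediate.

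Purification also leaves behind broth proteins that can protect phage against sticking to the tube. However, the comparison lysate retains only 1% of that material and is stable in essentially the same buffer. Wall losses matter mainly in dilute stocks, and a visible band should be concentrated enough to make them negligible. Concentrated particles can clump and plate as single plaques, but clumping would have to keep increasing after filtration to resemble decay, and nothing here particularly suggests that.

I would expect the purified stocks to hold up about as well as the diluted lysates, retaining roughly 90% over three weeks, with any small difference lost in plaque-count scatter. You can schedule the adsorption assays across that window. Keep the purified stocks concentrated, and use a current titre to set each multiplicity of infection.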